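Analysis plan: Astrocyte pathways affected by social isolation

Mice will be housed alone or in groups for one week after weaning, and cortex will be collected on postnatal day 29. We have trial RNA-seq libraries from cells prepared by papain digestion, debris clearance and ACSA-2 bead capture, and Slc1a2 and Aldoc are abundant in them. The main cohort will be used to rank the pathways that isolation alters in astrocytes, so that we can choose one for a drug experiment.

Libraries made this way can come from a mixture of roughly 60% astrocytes and one-third O4-positive oligodendroglia, so a shift in composition could masquerade as a regulated pathway. We will therefore remove cells with anti-O4 beads first, keep the flow-through and washes, and only then label with ACSA-2 beads. We anticipate about 85% astrocytes, a tentative figure that we will check by sorting one suspension both ways. Residual O4 staining will be measured in each housing group, and myelin pathways will count as possible carry-over unless in situ hybridization places the transcripts in astrocytes.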